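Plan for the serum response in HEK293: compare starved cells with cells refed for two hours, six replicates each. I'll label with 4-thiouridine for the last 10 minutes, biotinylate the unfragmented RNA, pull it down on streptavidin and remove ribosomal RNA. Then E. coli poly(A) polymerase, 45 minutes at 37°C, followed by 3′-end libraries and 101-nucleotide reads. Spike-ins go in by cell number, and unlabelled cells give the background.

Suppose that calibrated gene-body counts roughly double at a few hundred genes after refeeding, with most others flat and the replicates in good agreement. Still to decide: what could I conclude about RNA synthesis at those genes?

I could conclude that refeeding raises transcription at those genes. They carry roughly twice as many active polymerases per cell, which means roughly twice the synthesis if elongation speed is similar in the two conditions.

The pulldown captures transcripts extended during the pulse, and poly(A) polymerase adds a tail wherever each one ends. For an unfinished transcript, that end marks the polymerase's position, so counts along the gene body report transcription in progress.

Could mature mRNA make these libraries look like steady-state RNA? Some will certainly be present, since ten minutes is enough for transcripts to be finished and polyadenylated, and a little unlabelled RNA sticks to beads. To explain the result, though, it would have to supply reads throughout the gene body. The RNA is unfragmented when tailed and I sequence only its 3′ end, so mature messages pile up at their poly(A) sites, outside the gene-body counting window. Even a large amount would mainly cost sequencing depth. The unlabelled samples also show how little or how much background falls within that window.

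Spike-ins added by cell number put the change on a per-cell scale, and the flat majority of genes argues against a general difference in 4-thiouridine uptake or recovery. With six agreeing replicates, I would report a selective, roughly twofold increase in nascent transcription at a few hundred genes, two hours after refeeding.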